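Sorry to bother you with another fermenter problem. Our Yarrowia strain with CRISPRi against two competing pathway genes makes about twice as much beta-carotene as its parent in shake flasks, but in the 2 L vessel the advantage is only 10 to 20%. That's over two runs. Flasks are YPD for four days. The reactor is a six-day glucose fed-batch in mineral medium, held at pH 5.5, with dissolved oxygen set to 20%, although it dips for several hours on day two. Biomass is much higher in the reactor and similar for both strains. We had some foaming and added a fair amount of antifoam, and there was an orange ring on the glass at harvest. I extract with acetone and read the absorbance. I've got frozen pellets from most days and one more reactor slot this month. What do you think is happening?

My best bet is that the advantage fades during the longer run, through weakening repression or oxygen limitation, but check recovery first because that orange ring is uncounted product.

1. Extraction may be hiding the difference. Antifoam can carry off carotene, and acetone extracts dense, oily pellets poorly. Bead-beat small, equal amounts of biomass, re-extract until colourless, and dilute to an absorbance below 0.8 at 450 nm. If the twofold gap returns, it was the assay.
2. Repression may fade through promoter behaviour in mineral medium or takeover by escapers. Run qPCR for both targets and dCas9 on early and late pellets. Lost cassette DNA calls for integration or a fresh clone, while low expression calls for another promoter.
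3. Oxygen may be capping both strains. Suspect this if repression holds but carotene per gram converges after day two. Hold 30% with slower feeding or oxygen enrichment.
4. The medium may shift the bottleneck, for example towards lipid storage or citrate. Suspect this if the gap is absent from day one, and compare both strains in YPD and buffered mineral medium flasks.

Do the pellet time course before using your slot. If it's inconclusive, run with a fresh inoculum, no oxygen dip and minimal antifoam, then assay whole broth and the wiped-off ring. Match those conditions for the parent before claiming an improvement.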